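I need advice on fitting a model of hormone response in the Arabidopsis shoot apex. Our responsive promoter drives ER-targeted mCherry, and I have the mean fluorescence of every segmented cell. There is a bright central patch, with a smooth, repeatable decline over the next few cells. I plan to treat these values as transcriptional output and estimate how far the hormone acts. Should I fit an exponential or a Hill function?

Fitting either curve now could give you the range of mCherry movement under the label of hormone action. ER-targeted constructs can release free mCherry that spreads through plasmodesmata, producing a repeatable slope. First reimage the dim cells in thin sections through their nuclei, with exposure set for them. Dark nuclei ringed by ER support local expression, allowing for inheritance through division. Glowing nuclei and cytoplasm around an ER-labeled center suggest import. No established correction exists, so in that case collect your profile with ER-targeted CFP under the same promoter before fitting.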